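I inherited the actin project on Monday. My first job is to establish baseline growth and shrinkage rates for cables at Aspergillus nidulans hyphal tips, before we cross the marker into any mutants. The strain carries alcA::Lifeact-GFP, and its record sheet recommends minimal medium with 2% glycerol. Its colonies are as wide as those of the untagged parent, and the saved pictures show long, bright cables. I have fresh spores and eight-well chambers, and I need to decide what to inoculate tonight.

The carbon source matters most, and I should change it. Glycerol merely derepresses alcA, but that already supplies enough Lifeact to stabilize actin. My baseline would be about six times too slow, with cables around three times too long. Colonies grow normally despite this, so their width cannot reassure me.

Tonight I will use minimal medium with 2% threonine plus 0.01% glucose, at 28°C, and tomorrow I will image without changing it. Threonine induces the promoter while the trace of glucose holds expression below the glycerol level. I must pipette carefully, since 0.1% glucose nearly erases the signal and omitting it gives swollen tips.

The recipe has had little testing, so neighboring wells will get slightly more and slightly less glucose, with equal spore numbers, volumes and incubation times. I will keep the dimmest condition I can track.

From 30–60 s movies at 100–200 ms intervals, I will calculate length change over time, separately for growth and shrinkage. I am looking for 2–5 µm cables changing at roughly 0.4–0.6 µm/s. Rates near 0.1 µm/s would call for a little more glucose.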